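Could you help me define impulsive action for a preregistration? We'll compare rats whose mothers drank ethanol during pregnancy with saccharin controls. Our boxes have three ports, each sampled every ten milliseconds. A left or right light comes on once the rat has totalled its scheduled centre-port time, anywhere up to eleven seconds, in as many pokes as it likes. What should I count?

Since your task lets an action be begun and then undone, be wary of any definition that requires completion. A signal that depends on more than the thing you care about will undercount it.

Microscopists meet this with the copper pump ATP7A, which stains clearly only when concentrated in the cell's Golgi compartment. A normal amount, spread thinly, can pass for none.

Likewise, an early departure shows up at a side port only if the rat goes all the way. Counting there alone could make your exposed animals seem unaffected despite many more false starts.

Register two primary outcomes. One is side-port entries before the light. The other is premature initiations, meaning early withdrawals with a quick return and no side visit. These are about two to seven times as frequent, and can show a difference when entries don't. Specify rates per trial, excluding correction trials, with duration cutoffs chosen blind. Then test group, hold length and their interaction, accounting for sex, litter and repeated measures, and look particularly at the long holds.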